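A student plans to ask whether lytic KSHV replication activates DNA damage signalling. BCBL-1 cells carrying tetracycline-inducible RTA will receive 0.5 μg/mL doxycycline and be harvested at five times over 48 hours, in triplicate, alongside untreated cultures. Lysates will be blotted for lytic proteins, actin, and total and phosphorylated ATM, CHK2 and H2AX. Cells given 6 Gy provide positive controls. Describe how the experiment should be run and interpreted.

Let's draw the chain we are testing: doxycycline induces RTA, RTA starts the lytic cycle, and we ask whether ATM, CHK2 and H2AX become phosphorylated as it proceeds.

Could doxycycline do that by itself? It can impair mitochondrial translation and stress cells, and our untreated cultures do not separate drug from induction. But to mislead us it would need to produce clear, sustained ATM signalling within two days. We are using about 1 µM, an ordinary induction dose well below those usually associated with overt toxicity, so that is unlikely. Treating BCBL-1 cells lacking inducible RTA is a cheap confirmation, and we would expect them to stay near baseline.

Could dying cells supply the signal? Apoptotic DNA fragmentation produces strong H2AX phosphorylation, and some cells will be dying by 48 hours. That matters if the signal appears only at the end, but it would poorly explain ATM and CHK2 activation while cultures are still healthy. Our time course, with viability counts and a cleaved PARP blot, lets us distinguish these.

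So we can run this essentially as planned. We split healthy, exponentially growing cells, induce half, and harvest both arms at, say, 0, 6, 12, 24 and 48 hours, lysing with phosphatase inhibitors. We collect irradiated cells about an hour after 6 Gy. We probe ATM Ser1981, CHK2 Thr68 and H2AX Ser139, normalise each to its total protein, check loading with actin, and confirm induction with early and late lytic proteins. We expect phosphorylation to rise with or after the early proteins, above time-matched controls, which would support the conclusion that lytic reactivation activates ATM signalling. It would not establish DNA breaks or a requirement for viral DNA synthesis. Flat signals, with good induction and a working irradiation control, would argue against substantial activation.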